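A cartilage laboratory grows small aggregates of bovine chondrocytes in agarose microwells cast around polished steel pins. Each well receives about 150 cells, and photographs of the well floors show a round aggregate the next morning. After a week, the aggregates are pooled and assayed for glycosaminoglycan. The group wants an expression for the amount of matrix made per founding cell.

Let M be the matrix per aggregate and D the cells delivered. The obvious expression, M/D, assumes that every cell joins. However, withdrawing even polished pins can roughen agarose, which then holds cells mechanically, often for days.

If W cells remain outside, the founding number is N = D − W, and the collected fraction is f = N/D. Matrix per founder is therefore

M/N = (M/D)/f.

Because f cannot exceed one, D is only an upper bound on N. If half the cells are stranded, the true yield is twice M/D.

Floor photographs cannot supply W. At a fixed starting time, image several wells per casting batch from rim to bottom, using fluorescent cells in spare wells, and count those outside the aggregate. Obtain D from about ten dispenses of stirred suspension, and confirm N by counting nuclei in a few early aggregates.

Report D and N separately, with standard deviations, well numbers and timing. Losses of a tenth to a half are possible, but that range is thinly supported, so f must come from your own wells.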